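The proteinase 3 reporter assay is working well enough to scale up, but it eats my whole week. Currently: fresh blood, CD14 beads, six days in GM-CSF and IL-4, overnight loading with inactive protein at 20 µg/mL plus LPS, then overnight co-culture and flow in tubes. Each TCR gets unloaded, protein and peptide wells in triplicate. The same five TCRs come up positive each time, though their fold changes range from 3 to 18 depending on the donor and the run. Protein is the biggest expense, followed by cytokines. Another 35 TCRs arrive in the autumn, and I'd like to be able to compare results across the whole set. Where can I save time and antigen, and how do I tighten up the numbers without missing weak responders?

I would switch to one large frozen batch of presenting cells and run everything in 96-well plates. That removes most of the week, along with the donor variation that probably drives your spread. Get a leukopak or buffy coat covering the relevant HLA alleles, checking the new TCRs' restrictions first, and freeze CD14 cells in single-use vials.

Before autumn, use your five positives to compare thawed monocytes with your current DCs at 20, 10, 3 and 1 µg/mL protein, with and without LPS. Reporters need little costimulation, so monocytes may well suffice, eliminating the cytokines. If your weakest TCR suffers, make DCs in bulk and freeze them immature on day five. Choose the lowest dose that keeps that TCR near its plateau, since some newcomers will be weaker.

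The easiest protein saving is volume. Load about 20,000 DCs or 50,000 monocytes in 50 µL in round-bottom wells for four hours, then add 50,000 reporters overnight without washing. Even at 20 µg/mL, triplicates for all 40 TCRs take only 120 µg. Stain and acquire in the plate, and cut peptide controls to duplicates. Screening new TCRs on peptide first avoids spending protein on nonfunctional lines.

For comparisons, replace fold change, which swings with small shifts in background. Gate on live, TCR-positive reporters, subtract the unloaded percentage, and express the result relative to a reference TCR on the same plate. Include a strong reference, a weak reference and an irrelevant TCR each time, and report each receptor's peptide response alongside. Use one protein lot and banked reporters with similar TCR expression.

Set the positive threshold beforehand, for example three standard deviations above unloaded wells and above an irrelevant protein control in two independent runs. Retest anything borderline, or positive only with peptide, on DCs at 20 and 40 µg/mL. That reserves the expensive assay for the receptors that need it. If a TCR's unloaded wells are unusually high, repeat them with class II blockade and isotype before calling it negative, since monocytes can carry some proteinase 3 of their own and might already present it.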